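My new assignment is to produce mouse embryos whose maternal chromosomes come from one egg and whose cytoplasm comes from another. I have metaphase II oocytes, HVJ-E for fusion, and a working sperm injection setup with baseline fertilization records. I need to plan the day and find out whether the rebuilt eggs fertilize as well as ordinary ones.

My instinct is to rebuild, rest, and inject, but transfer can activate eggs even with HVJ-E, letting meiosis proceed before sperm arrives. I will therefore inject the intact recipient first. It goes directly into low cytochalasin B, about 2.5 µM for 5–10 minutes, followed by immediate spindle replacement, quick fusion, and thorough washing. That can keep normal fertilization near baseline. Since laboratories disagree on the benefit, I will check both sequences against injection alone in the same sessions, using equally aged eggs and scoring two pronuclei with a second polar body.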